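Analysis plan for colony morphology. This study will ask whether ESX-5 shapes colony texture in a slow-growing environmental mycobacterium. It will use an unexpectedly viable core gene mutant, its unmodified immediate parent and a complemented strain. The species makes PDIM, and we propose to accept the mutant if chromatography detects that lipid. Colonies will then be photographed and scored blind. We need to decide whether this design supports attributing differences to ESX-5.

Lipid detection alone will not qualify the mutant. In M. tuberculosis, limited evidence shows that PDIM-producing ESX-5 core mutants can remain hypersensitive to ampicillin plus clavulanic acid after complementation. We will check for that risk in our species. After verifying restored secretion, we will spot all three strains with and without the combined drugs, starting at 30 µg/ml each and adjusting until the parent grows but a leaky control fails. Hypersensitivity in the complemented strain will count as a background defect and prompt sequencing. Only texture changes reversed by complementation will be attributed to ESX-5.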